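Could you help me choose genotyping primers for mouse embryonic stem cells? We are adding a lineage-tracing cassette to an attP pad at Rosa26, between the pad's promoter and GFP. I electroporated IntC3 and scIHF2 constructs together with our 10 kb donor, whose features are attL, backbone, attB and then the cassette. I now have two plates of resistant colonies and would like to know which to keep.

Design around attL first. Although attB is attP's natural partner, IntC3 tends to choose attL in such donors and bring the backbone along, so an attB screen could have you discarding real integrants. Sketch your plasmid opened there: promoter, attP, backbone, unused attB, cassette, attL, GFP. Order one pair linking promoter to backbone and another linking the cassette's end to GFP. The supporting evidence is sparse and may not transfer to mouse Rosa26, so also draw and test attB insertion and backbone-free insertion. Keep colonies whose two sequenced junctions fit one map.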